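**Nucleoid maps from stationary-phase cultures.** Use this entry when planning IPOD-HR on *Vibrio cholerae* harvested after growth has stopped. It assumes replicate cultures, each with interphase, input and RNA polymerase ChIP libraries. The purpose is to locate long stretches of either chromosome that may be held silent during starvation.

1. Call extended positive and negative domains separately. In an exponentially growing *V. cholerae* strain, some quiet, AT-rich H-NS regions score negative and escape enrichment-only calling. Stationary phase needs its own check.
2. Do this even if familiar silent loci score positive, because the classes can coexist.
3. Plot each replicate before polymerase subtraction, with input and polymerase, to expose dips caused by noise, thin coverage or subtraction.
4. Add a negative domain to the candidate map when it is reproducibly depleted, well covered and low in polymerase.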